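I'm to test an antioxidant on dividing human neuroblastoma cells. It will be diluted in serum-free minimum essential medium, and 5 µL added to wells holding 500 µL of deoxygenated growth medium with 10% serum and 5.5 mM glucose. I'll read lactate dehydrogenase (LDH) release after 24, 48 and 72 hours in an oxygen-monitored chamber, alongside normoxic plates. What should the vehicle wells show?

I needn't fear an unnoticed leak, since oxygen is monitored. The serum-free diluent makes me pause, because anything that sets cells resting can let them live within a reduced energy supply. Neuroblastoma cells with glucose but no serum can escape most hypoxic injury, probably by spending less ATP on making protein.

But that requires the cells to lose their serum. Adding 5 µL to 500 µL takes it from 10% to 9.9%, so they remain in essentially full growth medium.

I therefore expect LDH release to rise above the normoxic level, perhaps from about 48 hours. Labs get mixed results on serum and hypoxia with different lines, and the planned time course will check my expectation. I'll dose as written, leave the full serum in, and subtract the usual cell-free blanks.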